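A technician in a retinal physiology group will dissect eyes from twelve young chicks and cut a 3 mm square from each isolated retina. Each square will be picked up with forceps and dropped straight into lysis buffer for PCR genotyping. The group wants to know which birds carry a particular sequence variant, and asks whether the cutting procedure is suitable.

The outline of a chick retinal piece matters when light responses are to be recorded. Corners tend to start waves of spreading depression that can suppress those responses, which is why recording pieces are rounded and handled gently by default.

These samples go directly into lysis buffer, and the measurement is their DNA sequence. A wave cannot change that sequence, so it cannot alter the genotype. The technician should cut squares, transfer them with forceps, use clean instruments for each bird to prevent carry-over, and run the PCR as usual.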